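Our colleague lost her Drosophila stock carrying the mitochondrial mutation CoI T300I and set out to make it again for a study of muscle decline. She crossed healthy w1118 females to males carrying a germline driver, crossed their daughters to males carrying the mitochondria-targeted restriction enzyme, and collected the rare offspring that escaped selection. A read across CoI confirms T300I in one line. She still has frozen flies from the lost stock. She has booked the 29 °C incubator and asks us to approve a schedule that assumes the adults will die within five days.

A quick approval would promise dead flies when these will probably stay healthy, and she might then conclude that the published phenotype is wrong. T300I is lethal at 29 °C when residue 109 of another mitochondrially encoded subunit, CoIII, is leucine. With proline there, lifespan, climbing and ATP are essentially normal. Most stocks examined, including the w1118 tested, carry proline, and her line inherited its mtDNA from w1118 mothers. Leucine is harmless alone, so a donor's health says nothing about which residue it has. Neither does a read across CoI.

We recommend that she read CoIII 109 in the new line before keeping the booking. If it is leucine, she can go to step 4. If it is proline, she should keep the line as a suppressed comparison and start again, because backcrossing to males cannot change its mtDNA.

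1. Sequence the whole mtDNA coding region from the frozen flies and from candidate donors, using her own cultures. She should include her drivers, since the original donor was a germline driver stock.
2. Choose the original maternal lineage or its closest match. It must be homoplasmic for leucine 109, meaning that all its mtDNA copies encode it. This choice matters more than any other.
3. Pass that mtDNA through females in every cross. If the driver qualifies, she should cross driver females to males carrying the enzyme.
4. Confirm T300I, leucine 109 and homoplasmy at both sites in the recovered lines.
5. Keep the donor, or a silent mutant from the same selection, as the control, and backcross females of every line to males of one stock.
6. Test a few vials at 29 °C before scheduling the muscle work. If adults outlive five days, she should recheck CoIII first.

We can approve the schedule once the genotype and the pilot both support it.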